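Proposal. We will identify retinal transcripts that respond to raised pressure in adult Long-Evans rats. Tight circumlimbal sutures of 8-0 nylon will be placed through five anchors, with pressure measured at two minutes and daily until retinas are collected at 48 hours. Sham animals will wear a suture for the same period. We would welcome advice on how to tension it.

Review. A control that keeps its implant could conceal an effect if the implant mimicked the treatment. Gene editors face a similar risk when control clones make too little target protein, possibly obscuring what a knockout changes. With these sutures, a flat-lying sham can itself raise pressure, apparently by slowly tightening, and so shrink the contrast. That takes some three to five weeks, however, and your retinas will be collected after two days.

The conventional sham is therefore suitable. Use the same five anchors, 1.5 mm behind the limbus, and lay the thread flat without indenting the globe. Secure the slipknot with three simple throws, and take your readings as proposed.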